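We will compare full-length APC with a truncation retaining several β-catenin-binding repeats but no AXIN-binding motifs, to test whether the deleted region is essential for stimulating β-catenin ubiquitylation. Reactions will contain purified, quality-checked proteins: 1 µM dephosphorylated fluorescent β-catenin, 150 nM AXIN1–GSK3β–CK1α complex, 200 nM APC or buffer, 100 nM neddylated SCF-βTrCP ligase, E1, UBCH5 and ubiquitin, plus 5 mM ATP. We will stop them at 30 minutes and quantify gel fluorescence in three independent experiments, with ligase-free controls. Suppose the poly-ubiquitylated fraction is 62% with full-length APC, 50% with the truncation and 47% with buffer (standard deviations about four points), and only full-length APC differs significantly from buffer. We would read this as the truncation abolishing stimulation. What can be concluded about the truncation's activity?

If the truncation were inactive, you would expect it to sit near buffer, as it does. The question is whether an active truncation could also give 50%.

Your quality checks make damaged protein less likely, and the ligase-free controls address ligase-independent signal. Sampling error is harder to dismiss. With three experiments and standard deviations of four points, the truncation's advantage over buffer is 3 points, with an unpaired 95% interval of roughly −6 to +12. Full-length APC adds only 15, so the data allow both no stimulation and a substantial share of the normal effect.

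More replicates would narrow that interval, but the assay may also compress the differences. Buffer alone converts nearly half the substrate by 30 minutes, so you cannot treat these values as initial rates. If only part of the β-catenin can be modified, or the enzymes lose activity, the reactions may already be levelling off. A truncation that doubled the early rate could then finish close to buffer, while the 62% with full-length APC could reflect a higher plateau. One endpoint cannot distinguish this from inactivity.

Nor does the deletion make inactivity inevitable. The remaining repeats can still bind β-catenin, which can itself bind AXIN1, so the truncation has a possible indirect route into the complex. Without direct AXIN binding, it may simply need a higher concentration to act. At 200 nM against 1 µM substrate, with AXIN1 already recruiting β-catenin unaided, that contribution could be easy to miss. This would make the deleted region helpful without being essential.

You could therefore conclude that the truncation yields less poly-ubiquitylated β-catenin than full-length APC at this dose and time, but not that it abolishes stimulation. To test whether the region is essential, compare initial rates against buffer in an early time course, and do so across a range of concentrations of both APC proteins.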